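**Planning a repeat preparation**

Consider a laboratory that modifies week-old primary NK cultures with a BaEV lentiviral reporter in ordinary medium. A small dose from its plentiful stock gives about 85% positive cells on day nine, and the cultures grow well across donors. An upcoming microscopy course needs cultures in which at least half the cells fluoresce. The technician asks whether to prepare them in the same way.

The existing procedure should be repeated. Medium viscosity deserves attention when NK transduction is poor or BaEV vector is scarce. In those circumstances, a 24-hour exposure in medium thickened to about 3 cP with methylcellulose can multiply the positive fraction severalfold. Here, a small dose already labels 85% of cells, measured late enough to reflect stable expression. Delivery is not limiting, and calibrating a polymer would add work without serving the course. The technician should keep the usual dose and medium, then confirm viability and fluorescence before the class.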